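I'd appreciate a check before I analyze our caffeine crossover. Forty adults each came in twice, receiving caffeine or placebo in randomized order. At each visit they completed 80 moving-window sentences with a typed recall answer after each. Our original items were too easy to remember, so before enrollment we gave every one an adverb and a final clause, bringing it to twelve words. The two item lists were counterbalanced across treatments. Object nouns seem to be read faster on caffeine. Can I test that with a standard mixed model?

Yes, you can. The thing I checked was when you expanded the items. Making sentences longer can reduce reading times on the untouched words by something like a quarter, even though recall becomes more demanding. If the placebo visits had used the originals and the caffeine visits the expanded set, the edit could have passed for a stimulant effect. You made it before enrollment, however, so every visit used twelve-word sentences and length cannot explain the treatment difference.

1. Apply your planned reading-time exclusions identically to both treatments.
2. Code placebo as −0.5 and caffeine as +0.5, center visit, and standardize trial number.
3. On the object nouns, fit log(RT) ~ treatment + visit + trial + (1 + treatment | participant) + (1 | item), adding an item slope for treatment if the data support it. The visit and trial terms account for practice.
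4. Express the treatment coefficient b as 100 × (exp(b) − 1), transforming its confidence limits in the same way.

A negative value means faster reading on caffeine, and you can interpret it as you would any randomized crossover result.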